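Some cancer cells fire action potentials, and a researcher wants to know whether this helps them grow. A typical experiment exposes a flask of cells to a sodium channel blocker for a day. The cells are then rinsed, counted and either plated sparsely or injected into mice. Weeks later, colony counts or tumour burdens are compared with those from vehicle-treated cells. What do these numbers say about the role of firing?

Start with the timeline. The endpoint accumulates over weeks, all of them after the blocker was removed. It therefore reflects how cells behave once released.

Excitable cells can compensate for silence by becoming more excitable. Removing the blocker exposes that compensation, so the treated group may begin the assay more active than controls. If firing promotes growth, this group grows more, and firing wrongly appears protective.

It follows that inhibition must last as long as the assay:

1. Compare vehicle, continuous blocker, and one day of blocker followed by washout.
2. Repeat with non-excitable cells, which should be unaffected.
3. Measure the activity marker phospho-CREB before, during and repeatedly after block.
4. In animals, use sustainable inhibition, such as tumour-expressed PSAM4-GlyR with repeated doses of its ligand, after verifying that it suppresses firing.

Reduced growth under sustained block, with unaffected controls, means that firing promotes growth. Extra growth after washout fits the same conclusion. The evidence comes from mouse neuroendocrine small-cell lung cancer, and rebound firing is inferred, so check your cells by patch clamp.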